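Acceptance rules modelled on obvious positives tend to fail the less obvious ones. Our microarray users see this when they tighten the score cutoff for DNA gains and losses. Scores rise with the number of probes covered, so short, real changes disappear while long artifacts survive. Large control variants pass at every setting and give no warning.

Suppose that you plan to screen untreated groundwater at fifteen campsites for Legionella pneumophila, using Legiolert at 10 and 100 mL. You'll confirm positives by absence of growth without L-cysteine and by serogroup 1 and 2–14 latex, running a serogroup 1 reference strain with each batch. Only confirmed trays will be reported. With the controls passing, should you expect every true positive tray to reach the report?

This scheme has absolute requirements, checked only against a model positive. Losses among less typical cases stay invisible under such an arrangement. Your reference strain, like the large control variant, clears the bar easily, while an unusual wild strain may drop out as the short variant does. Your report could therefore list too few campsites despite flawless controls.

In particular, some groundwater L. pneumophila show slight, delayed growth without cysteine, which survives subculturing, and also give no latex reaction. Both tests then reject the same genuine isolate. The cause is unknown, and there is too little evidence to say how many you will meet.

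If the colonies look typical, please enter these as "presumptive L. pneumophila, identification pending" and keep the tray. Bring us 1 mL of well fluid for mip qPCR, or a plate for duplicate MALDI-MS, where we require one score above 2.00. Report the species as confirmed if either identifies it, and ask for both when the count exceeds an action level.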